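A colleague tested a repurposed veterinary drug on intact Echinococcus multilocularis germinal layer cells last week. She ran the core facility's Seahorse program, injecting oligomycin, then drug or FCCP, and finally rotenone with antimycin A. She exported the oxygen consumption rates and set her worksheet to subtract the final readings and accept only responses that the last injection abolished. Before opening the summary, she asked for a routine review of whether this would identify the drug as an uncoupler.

Score each well against its own rate just before the drug went in, and suspend both worksheet rules until the inhibitors have been checked. Rotenone and antimycin A remove roughly three quarters of mammalian oxygen consumption, but may remove none in these cells, even though FCCP still stimulates and depolarizes their mitochondria. The remainder therefore cannot be assumed to be non-mitochondrial. Subtracting it would make ratios unstable, and the acceptance rule would reject FCCP itself.

1. Compare the inhibitor pair with vehicle, using mammalian cells to prove that the stocks work. Only one laboratory has described the insensitivity, and its cause is unknown. Keep the correction if the parasite rate drops to a clear plateau. If nothing changes, remove the injection and both rules.
2. Attach about 100 µg of cell protein per well to adhesive-coated plates, in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
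3. Titrate FCCP across 0.05–1.6 µM, expecting a maximum around 0.4–0.5 µM. Titrate the drug too, since it may need several times more.
4. Record baseline, add oligomycin to 1.5 µM, and then deliver drug, FCCP or matched DMSO to separate wells.
5. Subtract the rate immediately before that delivery from the rate immediately after it, and divide by the earlier rate, which must comfortably exceed cell-free background. Her existing export can be reanalyzed this way.
6. Include both controls on every plate, complete at least three independent experiments, and state the concentrations used.
7. Treat fresh cells with drug, FCCP or DMSO for one hour, starting at 10 µM compound. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area.

She has support for uncoupling if the drug both raises oxygen consumption and lowers this membrane potential signal relative to DMSO.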